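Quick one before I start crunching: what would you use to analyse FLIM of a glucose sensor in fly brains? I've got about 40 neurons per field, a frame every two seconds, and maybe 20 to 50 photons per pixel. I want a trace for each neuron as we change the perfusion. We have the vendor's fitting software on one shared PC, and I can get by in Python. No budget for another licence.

I'd use Python, pooling each neuron's pixels into one decay per frame and taking its phasor. Your counts are too low for good pixel fits, but a 100-pixel soma gives 2,000 to 5,000 photons, enough for a useful trace without fitting.

- Read the raw data with ptufile for PicoQuant or sdtfile for Becker & Hickl.
- Register the intensity frames with scikit-image and apply the same shifts to the decays, since switching perfusion can move the brain.
- Segment the time-averaged image with Cellpose, or draw the 40 outlines in napari.
- Sum each neuron's decay, subtract background, and calculate phasors with PhasorPy. Calibrate against a known standard at the same settings, such as alkaline fluorescein (about 4 ns) for a green sensor.
- Plot each neuron's change in phase lifetime from baseline. If it's noisy, pool three to five frames, as glucose responses usually take tens of seconds or longer.

If you need bound and unbound fractions, fit two lifetimes globally, then fix them and fit only amplitudes per frame. FLIMfit is a free option for that. Keep the vendor software for checking a few decays.

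Before processing everything, try one recording and check that the files preserve individual frames. If you can, run the same perfusion on a sensor-negative brain, because autofluorescence also responds to glucose and can bias dim neurons.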